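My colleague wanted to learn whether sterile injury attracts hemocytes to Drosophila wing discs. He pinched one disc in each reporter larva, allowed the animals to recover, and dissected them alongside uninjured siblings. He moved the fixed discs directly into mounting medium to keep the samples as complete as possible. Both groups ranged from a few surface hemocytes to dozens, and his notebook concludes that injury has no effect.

**Review:** The conclusion is premature. Any disc bathed in hemolymph picks up loose hemocytes, and direct mounting preserves that variable background. It could conceal a smaller, firmly attached population.

He should repeat the experiment with washing as a variable, using injured discs, uninjured discs and a known recruiter such as Myc mosaics. After 30 minutes in 4% paraformaldehyde at room temperature, he should mount samples following zero to five gently rotated 10-minute washes in PBS with 0.1% Tween-20. The useful point, often three or four washes, is where uninjured counts settle low while the known recruiter keeps cells. He may worry that the groups shed cells unequally, but that is precisely the readout. If even the known recruiter ends up bare, he has probably washed too hard.

He can then apply the chosen protocol to independent larvae and report wash-resistant hemocytes with the wash conditions. The evidence comes mainly from Myc competition and is mixed across labs, so he must check whether injured discs behave similarly.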